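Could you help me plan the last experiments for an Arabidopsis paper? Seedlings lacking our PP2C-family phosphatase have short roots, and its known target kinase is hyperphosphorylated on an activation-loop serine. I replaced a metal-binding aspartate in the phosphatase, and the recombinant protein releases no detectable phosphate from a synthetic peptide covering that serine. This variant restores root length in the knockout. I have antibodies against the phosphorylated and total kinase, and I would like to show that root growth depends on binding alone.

Inactivity on a peptide does not establish inactivity on the protein it came from. The whole kinase offers contacts that might compensate for a damaged active site, and even slow turnover may be enough over days of growth. Your variant could be rescuing by dephosphorylating its usual target. The evidence for this mismatch is limited and comes from the unrelated PHP family, so treat it as a possibility to test in your enzyme.

First, make several independent active-site mutants. The motif III arginine is the preferred choice in PHP enzymes, but you should select residues from what is known about PP2C catalysis.

Second, prepare the kinase protein and confirm that the serine is phosphorylated. Testing every variant on this substrate is the decisive experiment. Try 5 µg of each protein in 50 µl for two hours, using wild type to choose the pH, temperature, and magnesium or manganese concentration. Run wild-type, no-enzyme, and EDTA reactions alongside the mutants.

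Third, blot with both antibodies and calculate:

Fraction remaining = (phosphorylated kinase / total kinase) ÷ (the same ratio without enzyme).

Accept a variant as inactive only if the value remains close to one after a long incubation in which wild type removes the signal. A variant that matches wild type at the endpoint could still be much slower, so dilute the enzyme and sample earlier if you need rates.

Finally, introduce wild type and an accepted variant into the knockout. Confirm comparable abundance and folding, then measure root length and kinase phosphorylation in the same lines.

Long roots with persistently hyperphosphorylated kinase would support a noncatalytic function. Short roots would mean that catalysis is probably needed, and that your original variant merely lacked a residue the plant could do without.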